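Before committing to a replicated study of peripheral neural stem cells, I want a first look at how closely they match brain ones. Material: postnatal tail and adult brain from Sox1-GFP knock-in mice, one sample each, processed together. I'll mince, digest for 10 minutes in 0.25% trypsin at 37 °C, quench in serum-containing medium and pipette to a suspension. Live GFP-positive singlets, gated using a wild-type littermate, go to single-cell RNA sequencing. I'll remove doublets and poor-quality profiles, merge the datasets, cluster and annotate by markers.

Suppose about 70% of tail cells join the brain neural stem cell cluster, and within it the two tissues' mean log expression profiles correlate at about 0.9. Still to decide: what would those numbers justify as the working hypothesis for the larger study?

If I picture a tail cell going through this, it is cut from its surroundings, warmed in trypsin for ten minutes, exposed to serum and left waiting for the sorter. A brain cell gets the same treatment, so both may switch on Fos, Jun and heat-shock genes. Could that manufacture a resemblance? It would have to outweigh their lineage programmes, and such a short digest should alter a limited set of transcripts while leaving most identity transcripts in place. With the suspensions kept cold afterwards, I expect the cells to remain recognisably themselves.

I also wonder about non-neural cells slipping through the sort. With a wild-type gate, singlet selection and doublet removal, they should be a minority. Fibroblasts, keratinocytes and blood cells would form their own marker-defined clusters, so they would more likely lower the 70% than create it.

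The correlation carries less weight for me. Shared housekeeping expression makes mean profiles correlate well even between different cell types, and these cells were already selected for clustering together. I read 0.9 as consistent with the clustering, with the stronger evidence being that tail cells join the stem cell cluster in particular.

My working hypothesis would be that most recovered Sox1-GFP-positive tail cells closely resemble brain neural stem cells transcriptionally. That justifies the replicated study, which can establish how reproducible the 70% is, which differences reflect age or location, and whether the resemblance extends to self-renewal and differentiation.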